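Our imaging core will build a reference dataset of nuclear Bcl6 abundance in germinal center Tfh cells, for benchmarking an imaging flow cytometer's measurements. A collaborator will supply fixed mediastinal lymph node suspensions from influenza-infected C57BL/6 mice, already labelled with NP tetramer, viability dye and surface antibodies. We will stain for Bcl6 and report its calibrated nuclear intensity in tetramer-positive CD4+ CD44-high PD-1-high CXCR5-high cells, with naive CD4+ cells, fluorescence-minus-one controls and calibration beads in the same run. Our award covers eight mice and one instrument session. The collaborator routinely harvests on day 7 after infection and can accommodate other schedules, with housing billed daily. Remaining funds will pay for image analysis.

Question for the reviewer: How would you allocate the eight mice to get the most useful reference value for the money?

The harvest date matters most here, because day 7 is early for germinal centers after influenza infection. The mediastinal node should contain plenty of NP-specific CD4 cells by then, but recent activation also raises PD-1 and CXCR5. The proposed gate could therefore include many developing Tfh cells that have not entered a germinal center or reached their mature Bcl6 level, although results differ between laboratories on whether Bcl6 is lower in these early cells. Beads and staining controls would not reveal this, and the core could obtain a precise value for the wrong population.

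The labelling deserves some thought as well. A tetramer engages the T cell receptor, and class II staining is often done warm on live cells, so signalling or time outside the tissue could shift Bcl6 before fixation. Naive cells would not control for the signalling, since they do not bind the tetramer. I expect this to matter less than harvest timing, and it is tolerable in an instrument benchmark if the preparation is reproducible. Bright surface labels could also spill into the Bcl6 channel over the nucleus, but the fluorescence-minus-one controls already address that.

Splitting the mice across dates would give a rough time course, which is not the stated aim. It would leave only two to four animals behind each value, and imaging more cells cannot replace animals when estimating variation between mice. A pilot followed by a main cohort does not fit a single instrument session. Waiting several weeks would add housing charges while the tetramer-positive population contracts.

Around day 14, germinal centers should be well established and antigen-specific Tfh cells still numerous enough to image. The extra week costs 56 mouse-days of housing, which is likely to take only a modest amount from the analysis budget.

How would the core know that these particular nodes had reached that stage? The date makes it likely, but the pace of the response can vary between animals and laboratories, and the gate could fill with cells either way. The gap in Bcl6 between early and mature cells may not hold in every setting either, so the samples need to carry their own evidence of maturity.

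I recommend harvesting all eight mice on day 14, with identical tetramer staining and fixation, and reporting the mean and spread of the per-mouse medians. Before the session, ask the collaborator to confirm Fas-positive, GL7-positive germinal center B cells in a small aliquot from each node. Then, in the images already being collected, check that nuclear Bcl6 in the high gate clearly exceeds that in tetramer-positive cells with intermediate PD-1 and CXCR5. Neither check needs another mouse. If both hold, the value can reasonably be labelled a germinal center Tfh reference, and any node that fails should be reported separately.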